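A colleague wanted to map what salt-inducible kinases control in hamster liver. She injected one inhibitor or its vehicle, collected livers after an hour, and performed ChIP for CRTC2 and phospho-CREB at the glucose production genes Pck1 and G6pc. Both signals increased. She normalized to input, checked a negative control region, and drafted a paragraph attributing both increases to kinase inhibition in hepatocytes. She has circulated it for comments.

The ChIP is sound, but the attribution is premature. Inhibiting a downstream kinase can raise the upstream hormone and reproduce its effects. For example, YKL-05-099 can elevate parathyroid hormone and renal phospho-CREB in mice, while SK-124 can recruit CRTC2 without elevating either. That rise is not universally observed, and liver needs its own check.

She should track glucagon and insulin from 30 minutes through 24 hours, including her harvest time, then test a structurally unrelated inhibitor that leaves glucagon steady. If it recruits CRTC2 alone, and her original drug raises glucagon, the phospho-CREB increase is probably secondary.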